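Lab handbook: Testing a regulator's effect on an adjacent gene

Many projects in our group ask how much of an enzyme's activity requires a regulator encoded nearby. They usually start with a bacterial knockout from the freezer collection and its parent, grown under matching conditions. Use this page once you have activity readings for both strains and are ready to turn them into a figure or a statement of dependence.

1. Record the deleted coordinates first. Locate the construction primers' homology arms on the parent chromosome, or sequence both cassette boundaries. All the intervening DNA was replaced, and it may include more than the strain name implies.

2. Review both strands using the newest annotation. Look for neighboring coding regions, ribosome binding sites, promoters and regulator binding sites. This is the deciding check, because a clipped target can make a simple comparison show full dependence where none exists, however often you repeat it.

3. Relabel any strain with a damaged target or control region as a combined disruption. State that it cannot measure regulation, since either defect could explain its phenotype. Marker removal does not recover deleted sequence.

4. Rebuild such a strain with a deletion internal to the regulator, and sequence the new junctions. Keep the intergenic region, because it carries control elements. If their limits are unclear, begin one version just past the start codon and another farther along. Agreement argues for regulation, and disagreement warns of local effects or remaining regulator function.

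5. Assay a full panel together. The parent and a target knockout set the range for the new strains. Knockouts of co-regulated genes show their contributions, and an unrelated knockout with the identical cassette tests the marker.

6. Calculate (P − R) / (P − T), using the activities of the parent (P), clean regulator knockout (R) and target knockout (T). This gives the dependent fraction after allowing for other enzymes, provided their contribution is constant. Otherwise, measure R's background in a strain lacking both regulator and target.

7. Supply only the regulator from a plasmid. This tests your interpretation, because rescue requires a working target.

Deletions mapped far from anything affecting the readout rarely raise this concern. Evidence for the problem comes from a single locus, and steps 6 and 7 rely on genetic principles, so let your own map decide whether rebuilding is necessary.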